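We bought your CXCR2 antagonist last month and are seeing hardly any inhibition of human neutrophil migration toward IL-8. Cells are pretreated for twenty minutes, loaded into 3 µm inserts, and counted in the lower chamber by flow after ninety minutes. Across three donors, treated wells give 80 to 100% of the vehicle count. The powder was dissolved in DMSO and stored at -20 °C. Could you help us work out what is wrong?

The likeliest explanation is that IL-8 is acting through CXCR1. Human neutrophils express both receptors, and CXCR1 can sustain migration even when CXCR2 is fully blocked.

To check, run IL-8 alongside the CXCR2-selective chemokine CXCL1, each at 1 and 10 nM, with buffer-only wells. Titrate the antagonist up to about 100 times its reported cellular IC50, keeping DMSO matched at 0.1% or less. If it blocks CXCL1 but spares IL-8, the compound is working, and inhibiting IL-8 will require adding a CXCR1-blocking antibody or using a dual antagonist.

If CXCL1 also escapes inhibition, too little free compound may be reaching the cells. Twenty minutes is normally enough pretreatment, but keep the antagonist in both chambers throughout, and replace any serum with 0.1% BSA to limit protein binding. Check the buffer-only counts too, since high spontaneous migration can hide inhibition. If chemokine gives less than about three times background, shorten the assay to 45 to 60 minutes and use freshly isolated, gently handled cells.

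Your storage conditions are standard, so degradation is less likely, but look for precipitate after thawing and dilution. If a fresh stock still fails against CXCL1, send us the lot number, concentrations and raw counts so we can investigate the batch.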